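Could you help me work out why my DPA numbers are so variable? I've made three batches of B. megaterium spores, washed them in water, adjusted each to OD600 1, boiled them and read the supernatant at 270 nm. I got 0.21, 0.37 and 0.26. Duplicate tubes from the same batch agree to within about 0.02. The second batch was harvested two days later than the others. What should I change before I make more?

My best bet is that OD600 1 represents a different number of dormant spores in each batch. Your duplicates agree, so the assay is repeatable, but vegetative cells, debris and germinated spores all add turbidity with little DPA. The second batch had two more days for maturation and mother cell lysis, so it may simply be the cleanest.

Before making more, score about 200 particles per batch under phase contrast and count bright spores in a chamber. If A270 per bright spore agrees across batches, that is probably your answer.

The next suspect is nucleic acid or protein adding to A270. This background can vary between batches even when duplicates agree, so give each batch its own unboiled control. Hold an equal aliquot at 37°C while the other boils, spin both, and subtract the unboiled reading. Scan the extracts from 240 to 320 nm with about 1 mM calcium chloride added. Calcium DPA has peaks near 270 and 278 nm, whereas nucleic acid gives a broad hump at 260. Boiling can release other absorbing material too, so confirm the values by terbium fluorescence with DPA standards, and switch to it if the two disagree.

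Real differences in DPA per spore are possible too, but only conclude that once counts and background check out.

For new batches, keep the medium and temperature fixed, and harvest at over 90% free spores. Wash in cold water until at least 95% are phase bright, using a density gradient if necessary, and report DPA per spore. Keep one good batch as a reference for every assay.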